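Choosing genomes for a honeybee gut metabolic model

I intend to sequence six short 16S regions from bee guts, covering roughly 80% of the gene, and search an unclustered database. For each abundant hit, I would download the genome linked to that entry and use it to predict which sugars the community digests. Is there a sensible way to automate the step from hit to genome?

Automate it from groups of candidates. Six regions greatly shrink the sets of indistinguishable entries, but in unclustered Greengenes one such panel leaves most entries tied, so a top hit can select an arbitrary genome. Get your own figure by running in silico PCR on your database, keeping only the bases you read, grouping entries identical across all regions and counting those left alone. Fit abundances jointly, and report each group's effective number of candidates. Then download every available genome in each group, and report sugar use as unresolved wherever they disagree.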